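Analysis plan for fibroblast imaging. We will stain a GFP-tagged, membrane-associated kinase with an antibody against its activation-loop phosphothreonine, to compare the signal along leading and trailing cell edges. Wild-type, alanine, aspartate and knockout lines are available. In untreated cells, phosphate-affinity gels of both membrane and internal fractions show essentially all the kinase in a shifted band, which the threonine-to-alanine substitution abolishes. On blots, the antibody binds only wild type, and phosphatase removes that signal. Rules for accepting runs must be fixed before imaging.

The membrane fraction runs almost entirely in the phosphorylated band, so the pool that is brightest in GFP also carries the epitope. Untreated wild type will therefore serve as the positive control in the usual way.

That choice would be unsafe if phosphorylation marked only a transient pool leaving the membrane. Wild-type membranes could then be blank in a good run, and we would need to trap the internal pool to see staining. A recognized aspartate variant, whose epitope phosphatases cannot erase, might also stain where wild type did not. Our kinase is phosphorylated in both compartments and our antibody ignores aspartate, so we will use no trapping treatment and will count both mutants as negatives.

1. We will fix and stain all four lines together, with phosphatase inhibitors present, and include a wild-type coverslip without primary antibody.
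2. We will image every coverslip with identical settings and avoid saturated pixels.
3. We will outline membrane and interior regions without viewing the antibody channel, using GFP or, for knockouts, transmitted light.
4. We will subtract background and record antibody intensity and its correlation with GFP in each region.
5. We will confirm that both mutants lack tag-associated staining in cells, and use the knockout to check for signal from related kinases.
6. We will set thresholds from these controls across independent pilot runs, then freeze them before comparing edges.
7. We will accept a run when wild-type staining follows GFP and the negatives remain below threshold. We will reject it if wild-type membranes are blank or a negative reproduces the positive pattern, and then check reagents, fixation and permeabilization.
8. For accepted runs, we will calculate the antibody-to-GFP ratio at each edge and compare edges within cells, treating independent cultures as the replicates.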